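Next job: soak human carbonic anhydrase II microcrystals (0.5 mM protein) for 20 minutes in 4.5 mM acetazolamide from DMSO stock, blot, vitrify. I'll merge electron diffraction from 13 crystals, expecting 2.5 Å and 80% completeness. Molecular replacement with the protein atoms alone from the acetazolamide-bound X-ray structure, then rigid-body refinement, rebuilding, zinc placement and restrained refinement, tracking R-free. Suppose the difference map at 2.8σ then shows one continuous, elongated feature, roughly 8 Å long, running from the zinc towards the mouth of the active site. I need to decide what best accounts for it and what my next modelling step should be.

Your soak brings in DMSO as well as drug, and DMSO can occupy protein pockets. However, it has only four non-hydrogen atoms and would give a compact peak roughly 3 to 4 Å across. Mimicking a continuous 8 Å feature would take several suitably aligned solvent molecules. They would also have to compete with a nanomolar inhibitor in ninefold excess over protein, with ample time to diffuse through microcrystals.

The search model deserves a thought because it came from the drug complex, and incomplete data increase reliance on model phases. But you used only protein atoms, so there is no ligand contribution to those phases. Any memory in the protein coordinates should be weak after rebuilding and refinement, and very unlikely to generate a whole connected ligand.

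Bound acetazolamide best accounts for the feature's length and position. Fit it with the deprotonated sulfonamide nitrogen about 2 Å from zinc and within hydrogen-bonding distance of the Thr199 hydroxyl, with the thiadiazole and acetamido group extending towards the entrance. Refine with ligand restraints and electron scattering factors, starting at full occupancy. Then check for residual difference density, B factors comparable to neighbouring atoms, and a stable or slightly improved R-free.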